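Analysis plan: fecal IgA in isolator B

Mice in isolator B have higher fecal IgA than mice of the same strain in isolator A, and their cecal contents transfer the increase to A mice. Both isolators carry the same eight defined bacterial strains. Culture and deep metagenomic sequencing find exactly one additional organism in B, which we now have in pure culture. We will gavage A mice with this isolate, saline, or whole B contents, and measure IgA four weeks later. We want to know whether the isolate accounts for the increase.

Whole cecal contents deliver a bacterium together with its partners, whereas a pure culture depends on what the recipient already carries. When donors have a complex community, germ-free or unrelated recipients can therefore respond to whole contents yet miss a true driver. Such screens belong in affected-colony mice whose trait has been abolished by an antibiotic, with untreated and antibiotic-only controls.

Here, A mice already carry every organism that accompanies the candidate in B. No partner can be missing, so we will use A recipients without pretreatment.

1. We will randomize cages to the three treatments, house the treatments separately, and use the cage as the unit of analysis.
2. We will confirm colonization by fecal qPCR.
3. We will compare log IgA between the isolate and saline groups and report the difference with its confidence interval. The whole-contents group will show the size of a full transfer.

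A rise matching that from whole contents will support the isolate as the cause. We will interpret a negative result only if the isolate colonized and whole contents worked.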